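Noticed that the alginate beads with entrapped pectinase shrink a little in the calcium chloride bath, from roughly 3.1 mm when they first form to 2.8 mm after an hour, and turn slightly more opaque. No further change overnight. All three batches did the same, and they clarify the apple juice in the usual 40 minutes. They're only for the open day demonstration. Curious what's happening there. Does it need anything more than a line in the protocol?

A line in the protocol is all it needs, because this is normal curing of calcium alginate.

Each drop gels at its surface first. Calcium then diffuses inward and links the alginate chains, pulling the network tighter and squeezing out water, a process called syneresis. Going from 3.1 to 2.8 mm is about a quarter of the volume, which is quite ordinary. The denser gel scatters more light, so the beads look cloudier, and the change stops once calcium has reached the centre and the network has settled. With three batches behaving alike and clarifying the juice in the usual time, there's nothing to fix.

You could write: "Beads shrink from about 3.1 to 2.8 mm and turn slightly opaque during the first hour in calcium chloride. This is normal, and they are then ready to rinse and use."

For the open day, make them the day before and refrigerate them in just enough dilute calcium chloride to cover them, since pectinase can slowly leak out. Avoid phosphate or citrate buffers, which remove calcium and soften the gel. Rinse the beads and let them warm up before use, and put a glass of juice with enzyme-free beads alongside so visitors can see the difference.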